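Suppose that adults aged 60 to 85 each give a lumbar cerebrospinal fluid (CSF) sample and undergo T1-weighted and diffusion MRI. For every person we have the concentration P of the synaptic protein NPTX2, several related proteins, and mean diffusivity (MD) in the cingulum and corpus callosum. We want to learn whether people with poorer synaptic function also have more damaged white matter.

Start with how each number arises. A voxel with a small CSF fraction f has MD ≈ (1 − f)D + 4fD = D(1 + 3f), since CSF diffusivity is roughly four times the tissue value D. Slightly contaminated voxels can still pass a fractional anisotropy threshold.

Let V represent ventricular enlargement, which may both increase f and dilute proteins. With age and sex partialled out, write P = −aV + e and MD = βP + cV + u, where a and c are positive and e and u are independent noise. Regressing MD on P alone gives

b = β − ac·Var(V)/Var(P).

The slope is therefore negative even when β is zero. Controlling for white matter volume does not hold V fixed, so the model needs V itself.

Obtain V as the standardized residual of ventricular volume regressed on intracranial volume. For each protein and tract, fit the same people with and without V. Report both slopes, their confidence intervals, and the attenuation, 1 − (adjusted slope/original slope).

A stable slope indicates an association independent of ventricular size. A much smaller one is ambiguous, because enlargement also reflects real neurodegeneration. The mechanism assumed here is plausible but unproven.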